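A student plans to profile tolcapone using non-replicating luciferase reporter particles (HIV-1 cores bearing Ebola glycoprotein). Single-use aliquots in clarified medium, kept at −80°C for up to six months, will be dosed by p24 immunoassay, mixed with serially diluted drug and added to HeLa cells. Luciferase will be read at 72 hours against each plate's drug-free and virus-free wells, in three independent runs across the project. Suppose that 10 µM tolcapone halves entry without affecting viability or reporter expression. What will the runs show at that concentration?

These particles enter cells once, using Ebola glycoprotein, and deliver a luciferase gene, so within the linear range the light produced tracks successful entry. The p24 assay counts capsid whether or not a particle is active, so an older aliquot could give less light for the same dose. However, single-use aliquots at −80°C generally keep well for six months, and treated and drug-free wells on each plate share the same stock, so any modest loss cancels in their ratio.

After subtracting the virus-free background, all three runs should show about 50% of the drug-free signal at 10 µM tolcapone, within ordinary scatter, even if their raw counts differ.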